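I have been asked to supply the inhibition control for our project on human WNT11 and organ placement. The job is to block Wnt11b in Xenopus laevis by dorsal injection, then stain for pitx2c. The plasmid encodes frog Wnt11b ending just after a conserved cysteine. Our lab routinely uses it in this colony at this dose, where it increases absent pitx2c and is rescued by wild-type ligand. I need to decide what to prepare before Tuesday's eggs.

This exact construct already inhibits in our own embryos, at my dose and with my readout. That settles the design.

I would worry about where the protein ends if I were copying its endpoint onto another ortholog. Matching cuts can differ in potency, and a shortening that helps human WNT11 hurts frog Wnt11b. A new human inhibitor would therefore need several nearby endpoints compared by abundance and phenotype. Although our wider project concerns the human gene, my control transfers nothing between species. The loss of pitx2c points toward inhibition, and the rescue supports specificity. More cloning would only delay me.

I will confirm the plasmid's identity, transcribe capped mRNA, check it on a gel and inject the usual dose dorsally. Uninjected siblings will give me the baseline for each clutch. As always, I will record pitx2c as left, right, bilateral or absent, and our existing rates can set the embryo numbers. All I need to make before Tuesday is fresh RNA.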